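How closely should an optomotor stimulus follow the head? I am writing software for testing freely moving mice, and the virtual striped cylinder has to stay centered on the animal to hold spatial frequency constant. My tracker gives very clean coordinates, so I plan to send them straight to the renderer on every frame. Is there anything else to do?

Yes, make it sluggish, however clean the coordinates are. Quick corrections stretch the stripes on one side, and a mouse may dodge as though something were approaching. That dodge causes the next correction, so the two can oscillate. Drive only the cylinder's center with a running mean of head position covering roughly 0.7 seconds. Then watch real mice, logging head and center, and increase the duration until the back-and-forth bouts cease. Keep it identical across groups. This advice comes from limited practical experience, so let your animals determine the final value.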